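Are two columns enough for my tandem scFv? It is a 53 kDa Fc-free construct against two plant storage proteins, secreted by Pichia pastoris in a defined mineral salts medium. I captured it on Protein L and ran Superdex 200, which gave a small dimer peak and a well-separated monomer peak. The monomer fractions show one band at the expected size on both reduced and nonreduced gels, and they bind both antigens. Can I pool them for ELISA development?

A hasty verdict of "contaminated, add Protein G" would cost you product for no benefit. That advice applies to material containing bovine plasma or serum, where Protein L can bring along IgG, albumin–product complexes and kappa chains that hide under the monomer peak. Protein G then traps the IgG while an Fc-free fragment flows past.

Your yeast grew in mineral medium, which supplies none of those bovine proteins. Two columns are enough, so pool the monomer fractions, leave out the dimer, measure the concentration and start your ELISA work.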